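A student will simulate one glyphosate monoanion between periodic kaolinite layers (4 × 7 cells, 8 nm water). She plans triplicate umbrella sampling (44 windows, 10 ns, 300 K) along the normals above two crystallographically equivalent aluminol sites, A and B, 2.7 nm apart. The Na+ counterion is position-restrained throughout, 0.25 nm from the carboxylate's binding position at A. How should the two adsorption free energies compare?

Crystallographically equivalent sites present the same hydroxyl pattern, and both profiles end in the same bulk water, so the obvious expectation is that their adsorption free energies will agree within sampling error.

That requires the surroundings to be equivalent too, and the counterion breaks the symmetry. A freely moving Na+ would have no preference between the sites, but this one is held 0.25 nm from where the carboxylate binds at A, essentially the sodium–oxygen contact distance. Glyphosate arriving at A therefore forms a contact ion pair as well as hydrogen bonds to the surface, without paying the entropic cost of localising the ion. The stabilisation could be roughly several kJ/mol to ten or more, depending on the force field and interfacial hydration, which is substantial beside adsorption through a few hydrogen bonds. At B, the ion is about 2.7 nm away, and the water-screened attraction is only of order 1 kJ/mol. Triplicates will reproduce this bias because every run contains the same restraint.

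To measure the clay's own affinity, she should restrain the Na+ in bulk water far from both pulling paths, or leave it free and sample it adequately. The two sites should then agree.

As designed, the equality will not hold. Site A should show the more negative adsorption free energy because of the pinned sodium, while B will be closer to the value for the bare aluminol surface.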